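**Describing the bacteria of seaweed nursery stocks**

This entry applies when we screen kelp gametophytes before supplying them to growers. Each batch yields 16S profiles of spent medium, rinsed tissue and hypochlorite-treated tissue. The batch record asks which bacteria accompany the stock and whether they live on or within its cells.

Most people would first mark everything depleted by bleach as external. Follow these steps instead.

1. Compare rinsed tissue with medium, because enrichment supports close association.
2. Enter enriched but bleach-depleted taxa as "closely associated, location unresolved," with both percentages. A microalgal endosymbiont can shrink from roughly a third of reads to below 5%, possibly because internal DNA is damaged or a large extracellular population is lost.
3. Assign a location only after confocal imaging with taxon-specific and antisense control probes, because surface bacteria also decline and the sparse microalgal evidence may not apply to kelp.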